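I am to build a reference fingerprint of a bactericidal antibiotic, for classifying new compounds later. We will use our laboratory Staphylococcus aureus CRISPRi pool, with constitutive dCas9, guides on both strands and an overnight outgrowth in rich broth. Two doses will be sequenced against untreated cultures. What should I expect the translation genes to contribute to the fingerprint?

Drug-independent growth defects could clutter the profile, but the untreated cultures will show me those. More interesting is that I was about to answer "nothing", because the strong guides will be gone by morning and the others face the wrong way. That counts a weakened thing as zero without measuring it.

Disabling changes usually leave a remainder, and a sensitive readout makes it visible. Electrophysiologists meet this in a chloride channel mutant whose slow gate supposedly stays open. It still shuts often enough to drag down their estimates of how readily the other gate opens.

My remainder is the slight repression from template-strand guides, and my amplifier is the cell's dependence on ribosomal gene dosage. That alone doesn't give me a direction, but reduced translation is known to protect this organism from bactericidal antibiotics, probably by slowing metabolism. If I filtered those guides out, the fingerprint would wrongly show translation as irrelevant.

So I expect template-strand ribosomal guides to be enriched as a class, especially at the higher dose. I will treat them as partial loss-of-function alleles, in their own column, and use them wherever the coding-strand guides have dropped out. The null will come from non-targeting guides, and I won't average across strands. I will plot log2(stressed/untreated) by functional class, marking flat genes as inconclusive. Since slow growers can look enriched merely because the untreated pool doubles more, I will get absolute colony counts before labelling the shift as protection.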